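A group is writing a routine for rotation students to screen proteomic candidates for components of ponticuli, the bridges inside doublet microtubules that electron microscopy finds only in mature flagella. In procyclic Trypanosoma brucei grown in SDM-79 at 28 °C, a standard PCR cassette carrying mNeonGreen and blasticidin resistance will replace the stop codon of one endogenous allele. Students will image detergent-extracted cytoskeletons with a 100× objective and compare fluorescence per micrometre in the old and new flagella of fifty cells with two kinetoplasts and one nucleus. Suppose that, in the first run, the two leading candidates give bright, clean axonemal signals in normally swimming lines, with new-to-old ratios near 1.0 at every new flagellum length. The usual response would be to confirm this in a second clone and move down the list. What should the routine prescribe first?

A ponticulus component should be scarce in the growing flagellum, so a ratio near 1.0 seems to exclude both candidates. Before accepting that, we should ask whether the measurement could have erased a real difference. Fluorescence per micrometre already allows for length, and cells with two kinetoplasts and one nucleus give us both flagella under the same optics. Overlap might confuse short new flagella, but hardly every length. Extraction removes the soluble pool, and clean axonemal signals argue against background.

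Next, we know that ponticuli are confined to mature flagella in unmodified cells, but we are measuring modified ones. They carry mNeonGreen, which could disturb binding inside a narrow microtubule lumen. Clean targeting and normal swimming argue against gross damage, although with an untagged allele remaining, neither tells us that the fusion arrives on time.

The cassette also changes something besides the protein. Inserting it at the stop codon separates the coding sequence from its own 3′ untranslated region and supplies a foreign one. Trypanosomes transcribe most genes polycistronically and rely heavily on that region to set how much protein is made and when. Our allele is thus at its endogenous locus without necessarily being under endogenous control. If late loading depends on limited or timed supply, a deregulated protein could enter the new flagellum as it grows, giving just this bright, even signal in healthy cells.

The candidates may simply be ordinary axonemal proteins, and we cannot yet say which explanation holds. But a second clone would carry the same foreign sequence and give the same answer either way, and the same risk would follow us down the list.

So the routine should first have us retag these two candidates with their native 3′ untranslated regions preserved, most simply at the N terminus, and repeat the ratio measurement before discarding either. We can be fairly confident that this is the right next experiment, while treating altered expression as an untested risk.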